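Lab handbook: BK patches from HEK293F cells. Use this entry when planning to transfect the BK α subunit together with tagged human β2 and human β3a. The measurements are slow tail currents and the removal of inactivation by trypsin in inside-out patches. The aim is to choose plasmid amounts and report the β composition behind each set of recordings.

1. Do not report plasmid ratios as composition. At equal plasmid amounts, tagged human β2 outnumbers human β3a in channels purified from these cells.

2. Express each β subunit separately, because you need its digestion time constant and a β3a tail reference.

3. Compare pre-trypsin slow tails from a 1:1 mix and the same saturating β3a dose alone, dividing each by its fully digested outward current to allow for channel number. Unbiased incorporation gives about half the reference or more, so much less signals bias.

4. If β3a falls short, try raising its share and recheck the tails. A 4- to 24-fold cRNA excess works for mouse β3a against human β2 in Xenopus oocytes.

5. Fit digestion time courses using the β2 fraction p = sQ2/(sQ2 + Q3), since excess only offsets bias. Q2 and Q3 are the β2 and β3a amounts, and s is β2's advantage.

6. Compare a shared s with separate fits at each ratio. Sharing is established only over that oocyte range, and HEK293F bias may vary with transfection ratio. Where the fits disagree, report each mixture's own fitted fraction.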